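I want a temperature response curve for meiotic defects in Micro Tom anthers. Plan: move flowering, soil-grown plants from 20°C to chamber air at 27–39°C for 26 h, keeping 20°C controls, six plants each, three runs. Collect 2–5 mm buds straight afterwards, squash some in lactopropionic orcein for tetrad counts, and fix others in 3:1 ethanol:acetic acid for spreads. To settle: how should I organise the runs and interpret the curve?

Let's start with what the meiocytes feel, since our horizontal axis is air temperature. Could the buds lag behind it or stay cooler? A bud a few millimetres long equilibrates in minutes in moving air. The pot may take hours, but it has little influence on bud temperature, so we lose almost none of our 26 hours. Transpiration could cool the buds and lamps could warm them, but closed buds transpire modestly, and a rough estimate is an offset of a degree or two. That could nudge a threshold, but it would take several degrees to badly distort a curve spanning twelve.

Next, have the cells we score divided in the heat? Meiosis takes roughly a day or two, mostly in prophase, and the divisions take only hours. Most tetrads at harvest should therefore have divided during treatment, although their earliest prophase may have preceded it. At the hottest settings, arrest could remove damaged cells from the tetrad count. That matters if tetrads become scarce, so we also record anthers with arrested or degenerating meiocytes.

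So we can go ahead as planned. Let's use 27, 30, 33, 36 and 39°C, with every temperature and a 20°C control in each run, six fresh plants apiece. We rotate temperatures among chambers, or shuffle their order if chambers are limited, and match start time, light and watering. We stage buds by cytology, because heat changes the pace of development, and aim for about 200 tetrad-stage products per plant. Then we plot the proportion of dyads, triads, polyads and unbalanced tetrads, allowing for plant and run in the fit, and use the spreads to identify the underlying chromosome faults. We should expect a low baseline followed by a steep rise, roughly in the low to middle thirties, and can read it as the acute meiotic response to 26 hours at that air temperature.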